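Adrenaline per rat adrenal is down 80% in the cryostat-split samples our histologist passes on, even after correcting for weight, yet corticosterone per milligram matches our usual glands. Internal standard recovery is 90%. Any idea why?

Your portions are most likely missing much of the medulla. Adrenaline comes from that small central core, whereas corticosterone comes from the cortex, so an off-centre split, or central sections kept for histology, would give this pattern. Weight correction can't fix that.

- Ask the histologist which part you get, and check their slides for medulla. Assaying both portions of one gland should recover the missing adrenaline.
- If the total is still low, suspect oxidation during thawing or storage, which a standard added at extraction wouldn't reveal. Keep pieces frozen and homogenize in cold 0.1 M perchloric acid with about 0.1 mM EDTA.

Next time, take one whole adrenal for chemistry and give histology the other, alternating sides. Report adrenaline per gland, and treat the existing values as unrepresentative.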